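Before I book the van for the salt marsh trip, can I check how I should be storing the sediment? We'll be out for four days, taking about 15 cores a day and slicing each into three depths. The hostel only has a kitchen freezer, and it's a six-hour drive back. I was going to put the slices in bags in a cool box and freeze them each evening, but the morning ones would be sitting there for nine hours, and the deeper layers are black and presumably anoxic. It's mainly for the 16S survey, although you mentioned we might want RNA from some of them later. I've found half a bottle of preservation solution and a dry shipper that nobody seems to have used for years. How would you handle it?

I'd freeze small subsamples in the dry shipper as you slice, provided it passes a test, and keep the bagged bulk sediment as backup. That covers both 16S and RNA. Nine hours on ice is generally acceptable for a 16S survey, but RNA profiles can shift within minutes, especially once anoxic mud meets air.

Test the shipper now, since old ones can lose their vacuum. Have someone trained charge it with liquid nitrogen according to the manual, usually over about 24 hours, pour off the excess and weigh it daily for a week. You want at least six days of hold time, as opening it shortens that. Check capacity too, because you'll have about 180 samples before duplicates. If space is tight, give it to a preselected RNA subset. It releases nitrogen, so book a van with a separate, ventilated load area, secure it upright and keep it out of bedrooms.

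Slice each core promptly and take 1 to 1.5 ml from the centre of each layer into a cryovial, using a fresh cut-off syringe. Squeeze the air out of the bulk bags, bury them in plenty of ice and freeze them each evening. The black layers need no further anaerobic handling unless you also want cultures or redox chemistry. The kitchen freezer is fine for DNA for four days, but ask about space and freeze the bags flat.

If the shipper fails, borrow one or take about 25 to 30 kg of dry ice in a well-insulated, vented box. The preservation solution is my last choice, as its age is unknown and RNAlater-type products can give poor yields from humic sediment. Fresh LifeGuard, at about 2 to 2.5 ml per gram, would be a better fallback for RNA.

Drive home with the bags packed tightly among frozen ice packs, then transfer everything to −80 °C. Use one storage method for all samples in the 16S comparison, and label the tubes before leaving, including a daily field blank.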